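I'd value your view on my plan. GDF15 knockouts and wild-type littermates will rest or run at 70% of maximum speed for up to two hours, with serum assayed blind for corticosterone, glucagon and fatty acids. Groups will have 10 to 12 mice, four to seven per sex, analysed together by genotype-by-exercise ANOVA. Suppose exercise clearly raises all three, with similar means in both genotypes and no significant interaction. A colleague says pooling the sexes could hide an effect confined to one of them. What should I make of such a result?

Your colleague's point is best judged by size. With about 11 mice per group, the standard error of the genotype difference in exercise response is roughly 0.6 within-group standard deviations. You would have good power for a difference of about 1.7 standard deviations. If exercise raises a marker by, say, three or four, losing all of that response would be obvious, while losing a quarter could be missed.

An effect confined to one sex is roughly halved by pooling. Complete loss in one sex would therefore still leave the knockouts with only about half the average rise, and with responders and non-responders widening their scatter. That might narrowly miss significance, but it would be unlikely to produce similar means. To hide a large effect, you would need an opposing change in the other sex or a substantial imbalance in sex ratios. Nothing here suggests the former, and you can address the latter by including sex in the model, which also removes variance from the typically higher corticosterone of females.

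I also considered whether the run could saturate these responses. Corticosterone rises within minutes, whereas GDF15 builds more slowly, so other drivers could mask a small contribution. That would still mean GDF15 is unnecessary for the response to this run, and a run approaching two hours gives it reasonable time to act.

I would take the result as evidence that GDF15 is not required for the bulk of the exercise-induced rise in corticosterone, glucagon or fatty acids under these conditions. Report the interaction estimates with confidence intervals and show the points by sex. A modest effect in one sex remains possible, since four to seven mice cannot resolve it, but that possibility does not overturn your main conclusion.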